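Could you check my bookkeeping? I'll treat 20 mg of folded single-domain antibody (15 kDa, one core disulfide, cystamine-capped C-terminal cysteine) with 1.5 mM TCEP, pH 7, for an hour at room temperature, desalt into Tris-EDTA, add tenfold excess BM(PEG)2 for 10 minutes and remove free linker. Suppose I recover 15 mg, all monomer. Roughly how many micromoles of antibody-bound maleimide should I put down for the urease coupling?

I start from the recovered protein: 15 mg divided by 15,000 g/mol is 1.0 μmol. Uncapping gives one thiol per antibody, and attaching one end of BM(PEG)2 leaves one free maleimide. Desalting removes the TCEP and released cysteamine that would otherwise consume linker, and the all-monomer recovery tells me that little maleimide was spent bridging two antibodies.

Could TCEP also open the core disulfide? That would allow extra attachments or an internal linker bridge, and either product could still be monomeric. However, this bond is buried in a folded domain, and charged TCEP reaches it poorly. A substantial fraction would have to open to change the count, which I would not expect from 1.5 mM for an hour at room temperature without denaturant. The exposed terminal disulfide should be reduced much faster.

I also consider loss of maleimide through hydrolysis or reaction with Tris. Near pH 7, both are slow compared with a ten-minute thiol reaction and prompt cleanup, so I would expect only a small loss. Overnight storage or an alkaline buffer would matter more.

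I would put down about 1.0 μmol of antibody-bound maleimide, one per antibody. That is the nominal figure, with the active amount probably slightly lower, so keep the buffer near pH 7 and proceed promptly to the urease coupling.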